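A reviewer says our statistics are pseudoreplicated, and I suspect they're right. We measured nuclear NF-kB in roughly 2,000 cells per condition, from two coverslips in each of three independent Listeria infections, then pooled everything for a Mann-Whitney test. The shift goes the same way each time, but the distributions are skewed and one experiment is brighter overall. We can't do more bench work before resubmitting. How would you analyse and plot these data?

The reviewer is right: your n is three infections, but reanalysis can fix this.

1. Take each coverslip's median to handle the skew, ideally using nuclear to cytoplasmic ratios.
2. Log-transform the medians and average each coverslip pair.
3. Run a two-tailed paired t-test across infections, which accounts for the brighter experiment. With more conditions, use repeated-measures ANOVA. Avoid Wilcoxon, since three pairs cannot give a two-sided p below 0.25.
4. Back-transform to report the fold change and 95% confidence interval.
5. Draw a SuperPlot, with faint cells coloured by experiment and the three paired summaries joined on top.

A mixed model also works, but adds little with three experiments. If p exceeds 0.05, report it alongside all three fold changes and soften the claim.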